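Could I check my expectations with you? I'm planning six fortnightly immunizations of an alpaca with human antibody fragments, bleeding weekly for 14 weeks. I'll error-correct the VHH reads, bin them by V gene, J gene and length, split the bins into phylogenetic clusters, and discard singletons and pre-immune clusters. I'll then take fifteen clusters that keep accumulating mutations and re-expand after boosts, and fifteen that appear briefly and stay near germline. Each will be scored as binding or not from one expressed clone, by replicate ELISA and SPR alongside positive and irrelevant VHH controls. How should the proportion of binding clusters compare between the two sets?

A misleading result with clean ELISA and SPR controls would have to arise upstream, since those controls validate the assay but cannot show that a clone represents its cluster. Clustering could merge unrelated antibodies, particularly because alpaca VHHs use few V and J genes. However, error correction, matching by length and phylogenetic splitting should mostly recover true lineages, whose members generally share specificity. Erasing a large difference would require several misrepresented clusters out of fifteen, predominantly in one direction. An occasional miscall is much more likely.

Persistent clusters could also be responding to adjuvant components or environmental antigens. Removing pre-immune clusters and requiring re-expansion after boosts makes this unlikely to dominate, although it may explain a few nonbinders.

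The persistent, mutating set should therefore contain a clearly higher proportion of binders, because repeated recall and accumulating mutations are the signatures of antigen-driven selection. Rough expectations are ten to fourteen of fifteen, against zero to five of fifteen for the transient set. Some transient clusters may bind, since near-germline antibodies can be specific, while others will be bystanders or too weak to detect. The design is sound for this comparison, with an abundant, central sequence chosen from each cluster.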